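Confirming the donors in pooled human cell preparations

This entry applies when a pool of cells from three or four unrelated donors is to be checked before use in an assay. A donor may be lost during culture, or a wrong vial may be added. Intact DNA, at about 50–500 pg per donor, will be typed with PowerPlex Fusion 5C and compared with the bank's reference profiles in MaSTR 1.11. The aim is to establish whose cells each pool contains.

1. Base identity calls on the Overall ("sub-sub-source") likelihood ratio (LR). If a four-donor pool loses a member but is still modelled as four, absent donors receive Simple ("sub-source") LRs of some ten thousand to tens of billions. Overall leaves them near or beneath 1.
2. Qualify the analysis on a defined DNA blend, at its actual donor number and one above, recording both LRs for members and non-members. Continue if only Simple inflates non-members. Inflation in both calls for a model review, and in neither for checking definitions and more blends.
3. Test many simulated non-members at each number, because a calibrated LR lets at most a fraction 1/x reach x.
4. Run doubtful pools at every credible number, because counting one short makes Overall reject most donors in an evenly mixed pool. This precaution has yet to be proved useful on samples of unknown composition.
5. Take care when fixing a minor donor as known, since an undercount can then exclude even the dominant donor on both LRs.
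6. Put Overall LRs on the batch record, and declare any call that differs between runs.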